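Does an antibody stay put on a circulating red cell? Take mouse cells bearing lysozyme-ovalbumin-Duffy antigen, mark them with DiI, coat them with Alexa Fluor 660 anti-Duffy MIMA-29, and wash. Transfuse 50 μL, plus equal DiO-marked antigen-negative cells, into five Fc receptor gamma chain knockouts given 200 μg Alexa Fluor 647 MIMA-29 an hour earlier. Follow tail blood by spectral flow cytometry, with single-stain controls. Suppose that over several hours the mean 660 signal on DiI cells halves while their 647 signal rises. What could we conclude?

Let's draw a cell carrying 660 antibody, surrounded by free 647 antibody. The 200 µg dose gives very roughly 0.5 to 1 µM in plasma, so a vacated site will usually be refilled with 647. If the original antibody never left, 660 would hold steady, and 647 would only fill any initially empty sites, probably within minutes.

Could we instead be losing the most heavily coated cells? To halve the mean, we would need substantial, strongly selective clearance. These mice lack functional activating Fc gamma receptors, removing the main route for that, and the free antibody would keep all antigen-positive cells heavily coated whatever their colour. Clearance also would not put new antibody on survivors. It is an unlikely explanation, and we already have the check in the DiI to DiO ratio, which should remain about steady.

Could the antigen be stripped away with its antibody? That would lower 660, but it would also remove sites for 647, so it cannot readily explain opposite movements over hours. The dyes do overlap spectrally, but our single-stain controls support unmixing, and the DiO cells reveal nonspecific 647 uptake.

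We can conclude that this antibody does not stay put. It leaves circulating red cells and is replaced by free antibody, with roughly half of the original coat turning over in several hours, even though the cells remain coated. That timescale applies to MIMA-29 with excess competitor present, since without competitor a bivalent antibody may rebind and stay longer.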